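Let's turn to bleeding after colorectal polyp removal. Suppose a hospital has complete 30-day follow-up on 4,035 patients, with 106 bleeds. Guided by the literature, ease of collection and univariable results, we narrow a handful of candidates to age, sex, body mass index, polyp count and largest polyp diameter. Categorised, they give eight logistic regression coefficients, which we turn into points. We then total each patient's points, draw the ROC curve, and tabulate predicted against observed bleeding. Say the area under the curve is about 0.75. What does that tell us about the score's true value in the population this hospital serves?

The area under the curve measures how often a patient who bled outscores one who did not. Because the same patients were used to build and assess the score, it responds both to real associations and to chance patterns captured during fitting.

If the predictors carried no information, fitting eight coefficients to 106 events would still give an apparent area of roughly 0.58, perhaps 0.60 after screening. That is far short of 0.75. With real signal present, the inflation is smaller. There are about 13 events per coefficient, and selection involved only a handful of candidates, partly on outside grounds, so optimism of roughly 0.02 to 0.03 is reasonable. Sampling uncertainty is larger, at roughly 0.05 either way.

The table of predicted against observed bleeding offers less reassurance, since logistic regression reproduces the overall event rate in its own data even with useless predictors. Here, complete follow-up supports the 2.6% baseline rate, and modest overfitting should make the highest and lowest predictions only slightly too extreme.

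The score therefore very probably has real, moderate discrimination in this hospital's population, with a true area of roughly 0.72 to 0.73 and a plausible range from the high 0.60s to the high 0.70s. The reported 0.75 is a slightly optimistic but fair guide. Bootstrapping the whole procedure, including selection, would refine that estimate and is unlikely to overturn it.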